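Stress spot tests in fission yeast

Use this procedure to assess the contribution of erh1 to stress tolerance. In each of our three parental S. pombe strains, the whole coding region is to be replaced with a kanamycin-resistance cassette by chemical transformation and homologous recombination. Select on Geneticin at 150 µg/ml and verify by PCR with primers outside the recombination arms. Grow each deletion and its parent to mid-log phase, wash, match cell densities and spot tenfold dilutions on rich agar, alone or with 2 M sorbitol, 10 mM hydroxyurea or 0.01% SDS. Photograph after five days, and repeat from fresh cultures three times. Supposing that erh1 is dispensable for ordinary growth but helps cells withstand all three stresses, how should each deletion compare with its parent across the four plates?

Each spot series reports how well a strain grows from a known inoculum. Matching densities in mid-log phase and including plain rich agar separates stress sensitivity from a general growth defect, while comparison with each strain's own parent accounts for background differences.

Transformation could introduce an unrelated mutation that causes sensitivity. To explain the result, however, similar mutations would have to arise independently in three parental strains and impair tolerance of osmotic, replication and detergent stress while sparing ordinary growth. That is very unlikely. PCR from outside the recombination arms also confirms that the replacement is at the intended locus.

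An effect of the cassette on a neighbouring gene deserves separate consideration, because it would recur in all three deletions. It would require both a substantial change in that gene's expression and a role for it in these same stresses. Nothing given suggests either, so this is a minor possibility for a precise coding-region replacement. Rescue with erh1 supplied elsewhere would settle it.

The stresses will also slow the parents, particularly 2 M sorbitol, but five days should allow enough growth for comparison within each plate.

Each deletion should therefore grow about as well as its parent on plain rich agar and less well on sorbitol, hydroxyurea and SDS, forming smaller colonies or ceasing to show growth earlier in the dilution series. The size of the gap may vary with stress and background, with each lost spot representing roughly a tenfold reduction in plating efficiency. That consistent pattern would support a role for erh1 in tolerating all three stresses.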